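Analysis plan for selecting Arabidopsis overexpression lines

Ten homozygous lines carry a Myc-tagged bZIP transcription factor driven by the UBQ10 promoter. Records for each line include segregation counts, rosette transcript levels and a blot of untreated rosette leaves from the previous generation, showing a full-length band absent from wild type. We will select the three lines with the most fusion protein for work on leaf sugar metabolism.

Sampling will use rosette leaves. Another organ would be needed if leaves transcribed the construct but degraded its product below detection, as can happen with transcription factors. We would then turn to the site of highest native expression and examine the blank leaves by treating protoplasts with MG132. Here, the parental blots establish that the fusion accumulates in leaves without treatment, so a routine screen is appropriate.

We will grow three independent batches and harvest the same leaf positions at four weeks, at a fixed hour. Each gel will carry equal protein loads, a wild-type extract and a pooled reference. A dilution series will define the linear range.

Abundance will be calculated as the background-corrected Myc signal divided by total lane protein, relative to the reference. The three lines with the highest means will advance. Lanes with poor transfer or saturation will be repeated.

Activity will be assessed separately by crossing the selected inserts into the loss-of-function mutant, because an abundant fusion may still be impaired by its tag.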